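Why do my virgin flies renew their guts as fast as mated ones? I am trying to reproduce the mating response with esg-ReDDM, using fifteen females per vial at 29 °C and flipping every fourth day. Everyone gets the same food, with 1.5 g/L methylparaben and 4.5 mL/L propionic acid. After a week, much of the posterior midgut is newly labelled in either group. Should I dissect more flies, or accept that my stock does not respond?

Look at the food in your virgin vials before dissecting any more. A quiet midgut takes around a month to replace itself, so widespread labelling within a week suggests stressed controls.

Even your preserved recipe can grow a mucous microbial layer. Virgins seem prone to this because they have no larvae stirring the surface, although that explanation is an inference. The microbes stimulate intestinal stem cells, which can erase or even reverse the expected difference. Extra flies from similar vials will carry the same bias.

Start by setting up virgins exactly as before and tilting the vials under a lamp each day. Look for a glossy, sticky coating.

If you see it, double methylparaben (Nipagin) to about 3 g/L for virgins and mated females alike, keeping solvent equal. Flip everyone daily or every second day, shortening the interval if the coating persists. This concentration is a working rule without a formal dose comparison behind it, so check surfaces, survival and egg laying yourself. If you study the microbiota, frequent flips alone may be preferable, though they alter it too.

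Write down the state of each vial whenever you flip. Commit beforehand to dropping slimy ones, and report those losses separately for each group.

Then repeat both groups under your old and new conditions together. Add phospho-histone H3 counts at a known time after mating, and estimate mated/virgin ratios with the vial as your unit. Watch the absolute virgin values most closely. If they drop and the mated flies now stand out, your housing was probably hiding the response.

If both groups come out low, confirm that mating occurred, reconsider the sampling day and include a strain known to respond. Accept a null only when the baseline is clean and the confidence interval excludes an effect you would care about.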